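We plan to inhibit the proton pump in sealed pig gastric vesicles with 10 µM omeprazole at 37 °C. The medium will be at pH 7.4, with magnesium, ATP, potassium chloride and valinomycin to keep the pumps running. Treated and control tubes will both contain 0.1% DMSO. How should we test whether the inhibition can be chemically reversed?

Solvent damage is the common worry, but your matched DMSO control covers it.

The neutral medium is more interesting, because a drug that misses its activation step can attach by a different bond. On Giardia triosephosphate isomerase, unacidified omeprazole forms adducts, probably thioethers, and DTT halts inactivation without returning activity or thiols. That route, however, concerns drug that hasn't met acid. Your sealed, working vesicles acidify their own interiors, where omeprazole accumulates and is activated just as in the stomach.

You can therefore expect a disulfide and use ordinary reduction. Once inhibition has developed, remove free drug, split the vesicles, and incubate them with and without excess DTT. Measure potassium-stimulated ATPase activity against controls handled identically, and read a rise with DTT as reversal.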